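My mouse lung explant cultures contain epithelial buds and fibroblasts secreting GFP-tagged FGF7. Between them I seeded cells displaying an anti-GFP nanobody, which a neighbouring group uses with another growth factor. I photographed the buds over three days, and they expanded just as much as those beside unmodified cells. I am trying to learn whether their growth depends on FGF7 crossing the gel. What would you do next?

Equal growth is exactly what you would see if FGF7 slipped past the nanobody, which can happen despite a suitable tag and success with other ligands. Look for GFP accumulating on the intervening cells. If it is absent, have them express FGFR2b, the isoform that binds FGF7, and look again. Then measure ligand on buds equally distant from the source, with and without those cells. Receptor sinks deplete only partly, so some growth may persist. The approach is borrowed from worms, and this receptor also binds FGF10, so include cultures lacking the FGF7 source.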